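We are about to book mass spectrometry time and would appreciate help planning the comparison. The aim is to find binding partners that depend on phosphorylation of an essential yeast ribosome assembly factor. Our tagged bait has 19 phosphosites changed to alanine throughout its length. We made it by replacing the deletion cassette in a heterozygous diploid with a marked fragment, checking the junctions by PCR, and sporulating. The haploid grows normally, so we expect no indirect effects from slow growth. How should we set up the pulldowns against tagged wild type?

Sequence the entire bait gene from the haploid you intend to grow, and from haploids of several other independent transformants, before booking anything. Use genomic DNA and inspect all 19 sites, especially those far from the marker or near the fragment ends. Mixed peaks suggest an extra wild-type copy.

During integration, the intact homolog can erase substitutions through recombination or repair without affecting your PCR results. How often is not known. A restored site could keep recruiting its partner, which you would wrongly classify as independent of these phosphosites. It could even explain the normal growth.

Then proceed in this order.

1. Review the tetrads for four live spores and 2:2 marker segregation. Where marked spores died, sequence the parent diploid's integrated allele, because it may be the only complete version.

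2. Record each isolate's real substitutions and choose complete ones. Missing sites remain untested, and their reversion is no evidence of function.

3. If the changes will not stay, clone the full tagged allele with its native promoter into a centromeric vector. Transform the heterozygous diploid, sporulate, select haploids with the deletion and the plasmid, and sequence again. Put the tagged wild-type bait on the same vector, since copy number varies.

4. Confirm reduced phosphorylation by immunoblot. Calculate shifted signal divided by total bait signal, and normalize to wild type on the same gel, for at least three independent samples. This is a proxy, and a residual shift is possible even with every site changed.

5. Repeat the growth test on the verified strains. Also examine rRNA processing kinetics, bait localization, and backgrounds with parallel pathways disabled.

6. Run replicate pulldowns of mutant, wild type and an untagged control together, normalizing each partner to recovered bait.

Limit your conclusions to the confirmed sites and tested conditions, since an unchanged partner may rely on phosphosites you have not mapped.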